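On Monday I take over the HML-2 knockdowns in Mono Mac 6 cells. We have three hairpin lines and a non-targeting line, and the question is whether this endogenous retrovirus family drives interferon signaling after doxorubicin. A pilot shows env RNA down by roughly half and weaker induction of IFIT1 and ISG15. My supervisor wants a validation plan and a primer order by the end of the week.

The routine would be to search for off-targets, confirm that env fell, and credit HML-2. That could overstate its role, because families with no hairpin match may fall too. Retroviral double-stranded RNA activates interferon and NF-κB, which can in turn drive retroviral promoters. The evidence for a wider decrease is narrow, and feedback is only a candidate explanation, so I'll measure the breadth here.

1. The key decision is to choose about five other families by expression or doxorubicin inducibility, deliberately including distant ones. If we have no expression data, I'll start with HERV9NC, HERV4 and HERVK3.

2. I'll align and cluster the copies of each, design primers in each cluster's least variable segment, and verify that they cannot amplify HML-2.

3. My first plate will carry these assays next to env. Each hairpin gets tested separately, with and without drug, with no-reverse-transcriptase controls.

4. Across biological replicates, I'll calculate ΔCt as family Ct minus mean reference Ct, and ΔΔCt as knockdown ΔCt minus non-targeting ΔCt. The surviving fraction is 2^(−ΔΔCt). I'll define a meaningful drop beforehand and call a family spared only if its confidence interval excludes that drop.

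5. If others fall, I'll attribute the phenotype to lower expression of several families after targeting HML-2, which might start the effect without providing most of the active RNA. If they hold, my specificity claim covers only those assayed.

6. To examine double-stranded RNA, I'll immunoprecipitate it and quantify each affected family against input. I'll also use strand-specific reverse transcription, since ordinary assays merge the strands and antisense env can be severalfold more abundant.

7. To probe feedback, I can block interferon or NF-κB signaling in control cells, which should lower the other families, and restore signaling in knockdown cells, which should raise them. This test is reasonable but unvalidated. Agreement among hairpins would argue against off-target silencing while leaving feedback open.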